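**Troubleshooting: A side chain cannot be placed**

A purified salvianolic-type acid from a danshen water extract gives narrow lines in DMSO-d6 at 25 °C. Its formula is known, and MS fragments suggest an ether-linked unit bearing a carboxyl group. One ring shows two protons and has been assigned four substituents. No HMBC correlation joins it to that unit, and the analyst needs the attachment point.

Such data can arise when the oxymethine and nearby aromatic signals broaden into the baseline, leaving other lines narrow. Conformational exchange is a possible but untested explanation. The visible C–H count is therefore a minimum, and even room-temperature HSQC can miss these sites.

Add a few microlitres of D2O, reacquire and count any peaks that appear, however broad. If signals remain absent, record HSQC and HMBC warm, trying 55 °C first. Check the total against the formula, and only then reconsider the ring's substitution and the attachment point.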